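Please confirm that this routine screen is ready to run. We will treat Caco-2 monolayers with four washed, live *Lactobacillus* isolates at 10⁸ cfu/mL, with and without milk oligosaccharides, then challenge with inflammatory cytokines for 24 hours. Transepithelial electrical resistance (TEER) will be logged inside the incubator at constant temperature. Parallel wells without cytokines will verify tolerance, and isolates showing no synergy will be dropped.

Temperature drift often spoils TEER comparisons, but recording inside the incubator takes care of it. We would hold the run for another reason, which is that it tests a self-multiplying treatment at one high starting level. Over a day, such a population may reach the same density with or without a nutrient, concealing a benefit that a smaller population would reveal.

Your isolates could thus gain nothing from the oligosaccharides, and you would drop good candidates. In T84 cells challenged with toxin A, *L. rhamnosus* and milk oligosaccharides work best near 10⁵ cfu/mL and lose their protection above 10⁷, with growth a possible part of the cause. Excess bacteria there lower TEER only when toxin is present, so your tolerance wells might give false reassurance. Whether cytokine injury behaves similarly needs its own test.

Please add a dose-finding stage for each isolate. Start near 10⁵ cfu/mL and bracket it in tenfold steps from 10³ to 10⁸, with and without oligosaccharides, all receiving cytokines. Include cytokines alone and cytokines with oligosaccharides. If our concern applies, a lower inoculum should show combined protection greater than the two separate effects added together. Record the final pH, but don't exclude wells or add buffer on that basis, since protective cultures can reach about pH 5. Choose each isolate's dose from the challenged wells, and repeat that result before dropping any candidate.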